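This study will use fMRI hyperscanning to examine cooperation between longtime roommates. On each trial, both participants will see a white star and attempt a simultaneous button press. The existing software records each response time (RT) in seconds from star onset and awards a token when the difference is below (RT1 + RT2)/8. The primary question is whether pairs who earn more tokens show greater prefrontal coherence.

Because independent, speeded reactions often satisfy the existing criterion, scoring will be revised before enrollment. Each RT under 1.6 s will yield A = (exp(RT) − 1)/2.5, and all others will yield A = RT. Tokens will require an untransformed gap below (A1 + A2)/8, which smoothly reduces tolerance for haste. Participants will learn that fast responses increase difficulty, while the formula and breakpoint remain undisclosed. Given limited and inconsistent evidence across laboratories, a pilot will compare instructed racing with deliberate coordination. Fast margins will be tightened if racing earns as many tokens.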